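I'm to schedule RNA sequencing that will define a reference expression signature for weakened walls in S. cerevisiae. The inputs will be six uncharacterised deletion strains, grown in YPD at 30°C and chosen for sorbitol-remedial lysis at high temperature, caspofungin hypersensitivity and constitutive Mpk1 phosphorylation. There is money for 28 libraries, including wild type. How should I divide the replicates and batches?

Four replicates each would fit, but that assumes that the six belong together, and their entry criteria are all consequences of one condition. When different faults lead to the same symptom, seeing it several ways doesn't identify the fault. In flies, RNA interference and somatic CRISPR can both sicken animals although inherited loss of the gene is harmless, possibly because separate artifacts look alike.

My criteria all report wall stress. A strain that can't export glycerol meets them through excess turgor, with a wall that appears fortified. Including one would mix a response to pressure into my "weak wall" signature, and replication would only make the mislabelled result more precise.

So classification goes first in the schedule. I'll put washed log-phase cells in water at A600 0.7 and time their lysis in 150 µg/ml Zymolyase 20T, against wild type and enzyme-free blanks. I'll measure intracellular glycerol per unit of culture density, and delete GPD1 and GPD2 together in each strain. Digestion alone won't do, because true wall mutants can remodel and resist it. Only strains with rapid digestion, normal glycerol and no suppression will share the libraries with wild type, one replicate of each per batch.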